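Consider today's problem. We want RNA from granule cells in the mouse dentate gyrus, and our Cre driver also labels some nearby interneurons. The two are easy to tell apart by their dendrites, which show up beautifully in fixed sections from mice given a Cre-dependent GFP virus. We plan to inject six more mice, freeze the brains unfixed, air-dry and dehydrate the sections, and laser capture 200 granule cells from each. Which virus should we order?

Order Cre-dependent ChR2-YFP or eNpHR3.0-YFP. Freezing and thawing damage membranes, and soluble GFP vanishes during air-drying, apparently by leaking out. Fixation hides this problem. YFP fused directly to a multipass transmembrane protein still outlines somata and dendrites after drying, ethanol and xylene. Label about one cell in ten, rehearse on unfixed sections, and choose cells by their dendrites.

Had we needed only somata, we would first pilot our existing EGFP or tdTomato, embedding the tissue fresh and keeping sections frozen until rapid dehydration.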